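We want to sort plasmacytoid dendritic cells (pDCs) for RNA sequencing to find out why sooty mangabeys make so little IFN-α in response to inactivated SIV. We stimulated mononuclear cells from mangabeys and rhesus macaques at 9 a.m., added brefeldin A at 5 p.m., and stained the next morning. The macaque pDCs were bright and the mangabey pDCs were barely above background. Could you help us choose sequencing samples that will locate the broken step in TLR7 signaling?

First establish that a step is broken. Both species induce IFN-α strongly within 2 hours, but mangabeys shut down sooner. Brefeldin A cannot recover protein already secreted, so your 8-hour addition could make a brief response look absent.

1. Process fresh blood immediately in both species, since waiting a few hours may weaken mangabey pDCs.
2. Split each draw, add brefeldin A at 10 µg/mL at 2, 4 or 8 hours after stimulation, and stain at 18 hours. Include unstimulated, microvesicle and 10 µM CL097 controls.
3. In unblocked wells, measure IFN-α mRNA at 2, 4, 8 and 18 hours. Divide reference-normalized stimulated expression by the unstimulated value.

The evidence on block timing is thin, so let this comparison guide the sequencing. If early mRNA is strong and the 2-hour block restores staining, your question becomes why the response ends sooner. Sequence unblocked pDCs at 2 hours for induction and at 8 and 18 hours for shutdown, with matched unstimulated cells. Pursue a sensing defect only if promptly processed cells also respond poorly early on.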